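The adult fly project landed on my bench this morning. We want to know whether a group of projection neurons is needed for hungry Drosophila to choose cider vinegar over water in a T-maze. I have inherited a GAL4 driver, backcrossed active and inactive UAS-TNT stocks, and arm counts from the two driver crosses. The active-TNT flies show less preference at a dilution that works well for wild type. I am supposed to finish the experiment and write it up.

These counts come from flies detecting vinegar and walking toward it, and anything they inherit that affects either step can shift the score. My two groups differ in silencing, but also in which TNT stock supplied a parent. In larvae, the active strain can apparently reduce attraction with no driver, even at a dose that is ample for wild type. That evidence covers one odorant and assay, so I cannot assume it holds in adults or guess its size. I can measure it.

The inactive cross will not settle this, since it cannot reproduce stray expression of active protein. Backcrossing leaves the insertion in place, too. For now I can report only a genotype difference.

First, I will repeat both driver crosses and also cross each TNT stock to our background strain.

Next comes the decision that matters most. I will try the three control genotypes over a range of vinegar dilutions, watching especially the driverless active-TNT flies. If they respond normally at the inherited dilution, it stays. Otherwise I will lock in the weakest vinegar that attracts all three strongly and about equally, before testing more silenced flies.

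Then I will run all four in shared sessions, matched for age, sex and starvation. About 20 groups of 50 per genotype is my starting plan. Each group's index will be (V − W)/(V + W), using the vinegar and water arm counts.

I will fit a two-way ANOVA with driver presence and TNT form, and insist that post-hoc tests put silenced flies below both active TNT alone and driver with inactive TNT. My estimate, with a confidence interval, will be (driver with active − driver with inactive) − (active alone − inactive alone). Equal drops would give me no evidence for these neurons.

Last, I will check that active TNT under an unrelated driver preserves attraction and try a silencer other than TNT. The write-up will cover only the dilution tested.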